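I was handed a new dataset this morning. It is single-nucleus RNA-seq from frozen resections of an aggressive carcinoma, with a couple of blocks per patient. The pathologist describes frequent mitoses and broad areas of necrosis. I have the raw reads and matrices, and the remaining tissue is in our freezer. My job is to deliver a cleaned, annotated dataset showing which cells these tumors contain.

My usual script drops everything above 5% mitochondrial counts, since nuclei have no mitochondria. But these tumors were dying before anyone removed them, and such tissue can give high fractions with perfectly usable RNA. I could lose over half a sample, including much of its cancer. I need to let those nuclei through and judge them afterward.

First, I'll get a RIN for each block, preferably 7 or better, and set aside adjacent sections. Then I'll correct ambient RNA, remove doublets and try minimums of 500 UMIs and 300 genes, adjusting to each library's distributions.

The crucial change comes next. I'll compute 100 × mitochondrial UMIs / total UMIs and cut only above roughly 50%. That number is a thinly tested precedent, so I'll also tabulate what 5%, 10% and 20% would cost each sample.

I'll run SCTransform with the percentage regressed out, then cluster. If a mitochondria-heavy cluster remains, it gets its own label and a round of subclustering to check lineage, proliferation and inferred copy number. Should a tumor seem to have no malignant cells, that is where I'll look first.

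Could the signal just be handling damage? Good RINs and counts would reassure me, but I want evidence from tissue that never went through isolation. I'll request cleaved caspase-3 staining and, if possible, spatial transcriptomics to look for a high-mitochondrial zone with a sharp edge. I'll keep the populations this supports, remove low-complexity clusters I can't assign, and run the main analyses both with and without the disputed nuclei.

I'll also hold off on integration, since even immune cells may differ by patient. I can test this by running a two-patient pool beside a library from one of them and assigning nuclei by genotype. If they group by patient rather than library, I'll skip integration, though separate runs need their own check.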